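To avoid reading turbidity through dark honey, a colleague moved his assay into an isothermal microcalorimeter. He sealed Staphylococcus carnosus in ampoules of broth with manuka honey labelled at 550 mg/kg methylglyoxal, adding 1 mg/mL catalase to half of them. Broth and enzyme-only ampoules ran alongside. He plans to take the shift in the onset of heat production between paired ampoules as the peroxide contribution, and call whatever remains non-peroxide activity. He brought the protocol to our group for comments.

The label shows plenty of methylglyoxal (MGO), yet no ampoule tests catalase against MGO by itself. Catalase can shorten the delay that MGO causes, whichever instrument watches the culture. His subtraction could therefore inflate the peroxide contribution and shrink the remainder, and an enzyme-only ampoule cannot expose the error. The cause is unproven and no general correction exists, so he should proceed as follows.

1. Prepare artificial honey containing 550 mg/kg MGO. Run it with and without catalase at every dilution used for the real honey. This is the essential addition. Retain both existing controls and add sugar alone.

2. Inoculate about 1,000 cells/mL and cover 1–32% w/v, adding doses where growth is late but measurable, typically around 1–4%.

3. Use the least catalase that clears a peroxide spike in honey. Test an equal mass of albumin, since rescue by albumin would suggest protein binding.

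4. Record for 24 hours. Dilute manuka mainly extends lag, so endpoints miss the effect and short runs mistake delay for complete inhibition. Time each crossing of a fixed threshold, such as 10% of the untreated peak heat flow above baseline. List ampoules that never cross as over 24 hours and omit them from subtraction.

5. Obtain each delay, D, by subtracting the crossing time of broth with the same catalase treatment. Calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase).

6. Give the peroxide share as roughly (P − R)/D(honey) to P/D(honey). If R is negligible, his original subtraction stands. If P does not exceed R beyond replicate error, no peroxide contribution has been demonstrated.

The range is unvalidated and assumes that delays add and that MGO acts similarly in both honeys. He should compare it with peroxide measured directly under his ampoule conditions, and avoid assigning the whole remainder to MGO.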